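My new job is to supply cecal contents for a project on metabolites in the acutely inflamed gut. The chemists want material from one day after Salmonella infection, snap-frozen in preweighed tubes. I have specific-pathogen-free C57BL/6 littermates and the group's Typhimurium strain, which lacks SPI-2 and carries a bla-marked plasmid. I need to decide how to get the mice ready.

I have to push aside the native flora, but what I owe the chemists is a particular state of the host. Methods that admit an incomer equally well can spare different natives, and so lead to different states. I can't choose on colonization alone.

My reflex would be streptomycin, reasoning that SPI-1 takes care of early colitis. That reasoning fails for SPI-2 mutants, which can be abundant at 24 hours in a gut that is hardly inflamed. We would be labelling the chemistry of antibiotic exposure and bacterial growth as inflammation.

Ampicillin gives roughly two orders of magnitude more day-one lipocalin-2. I couldn't have deduced that, since the trigger remains unknown, and I'll need a pilot in our own mice. After confirming the strain's resistance, I'll gavage 20 mg ampicillin sodium salt in 50 µL sterile water, wait 24 hours, and infect with 5 × 10^7 CFU. Uninfected controls will get the same drug. I'll send material as inflamed only when lipocalin-2 has climbed from low before infection to well over 200 ng/g and the cecal histology agrees.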